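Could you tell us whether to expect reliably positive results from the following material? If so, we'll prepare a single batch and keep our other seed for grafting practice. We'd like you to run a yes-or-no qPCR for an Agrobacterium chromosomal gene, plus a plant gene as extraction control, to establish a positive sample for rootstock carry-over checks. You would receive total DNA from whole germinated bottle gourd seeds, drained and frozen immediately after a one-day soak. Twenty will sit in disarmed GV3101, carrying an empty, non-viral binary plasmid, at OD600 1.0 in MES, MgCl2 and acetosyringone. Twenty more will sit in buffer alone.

At OD600 1.0, each seed will be surrounded by several hundred million to a billion bacteria per millilitre. As it takes up water, cells will settle on the rough coat, lodge in crevices and perhaps enter where the coat has split. They will grow little in MES and magnesium chloride, but they do not need to. A day in this buffer should leave plenty intact, and even cells killed by seed exudates or low oxygen can still supply amplifiable DNA.

Draining is the first point at which much of the target could be lost. However, a single microlitre of retained suspension holds hundreds of thousands of chromosomes, and a wet gourd seed will carry more liquid than that, in addition to attached cells. You describe no rinse, surface sterilisation, coat removal or period of growth that would remove or dilute them. The seeds go straight into the freezer and are extracted whole, so bacteria on the outside enter the extraction too. Agrobacterium is Gram-negative and lyses readily in ordinary plant DNA procedures. Even with poor recovery and only a small share of the extract in each reaction, there should be a wide margin above the detection limit.

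Whether the bacteria transfer T-DNA or spread into the seedling does not affect that margin. The assay targets their own chromosome, so the disarmed strain and empty, non-viral plasmid are no obstacle. A positive will show that bacterial DNA is present without demonstrating internal colonisation, which is sufficient for a positive sample in carry-over checks. Seed oils and coat phenolics could inhibit amplification, but the plant gene will reveal a seriously compromised extract. The buffer-only seeds will show any background from resident relatives or handling.

You can expect the inoculated seeds to be reliably positive, and I see no reason to spend seed on a pilot or a longer exposure. Prepare the single batch as described, send us the DNA from both groups, and keep the rest of your seed for grafting practice.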